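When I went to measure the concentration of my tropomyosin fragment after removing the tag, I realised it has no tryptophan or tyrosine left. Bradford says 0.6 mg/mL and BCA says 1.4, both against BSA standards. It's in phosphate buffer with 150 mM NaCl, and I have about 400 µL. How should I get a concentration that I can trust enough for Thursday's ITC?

Measure the peptide backbone absorbance at 205 nm, which needs no aromatic residues and is usually good to 5 to 10%. Bradford and BCA both depend on composition, so I wouldn't use either value or their average.

1. Dialyse the fragment and its partner into the same ITC buffer first, then spin them and keep the dialysate.
2. Calculate the extinction coefficient with the Anthis and Clore online A205 calculator, including any tag remnant. As a rough check, 1 mg/mL reads about 31 in a 1 cm cell.
3. Make duplicate 1:50 and 1:100 dilutions in water, using low-binding tubes. At 500 µL each, this uses 30 µL of stock.
4. Read in quartz against identically diluted dialysate. Expect about 0.4 to 0.9 at 1:50, and half that at 1:100. Your phosphate and salt are fine at these dilutions, but leftover imidazole or DTT can interfere.

If the instrument struggles at 205 nm, use 214 nm with a coefficient calculated for that wavelength.

Freeze 20 µL of the final stock for amino acid analysis, since you can refit Thursday's data with a corrected concentration. If volume allows, put the fragment in the cell, where concentration error mainly affects the stoichiometry rather than Kd or enthalpy. Remember to halve the chain molarity if you fit per tropomyosin dimer.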